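Seeing a sugar modification missing from a mass spectrometry library, a hasty reader concludes that the sample lacked it. Yet FragPipe 22.0, by default, exports only glycans listed in the UniMod database, dropping others that it has already identified. Any compulsory credential that some true cases lack will make those cases seem not to exist.

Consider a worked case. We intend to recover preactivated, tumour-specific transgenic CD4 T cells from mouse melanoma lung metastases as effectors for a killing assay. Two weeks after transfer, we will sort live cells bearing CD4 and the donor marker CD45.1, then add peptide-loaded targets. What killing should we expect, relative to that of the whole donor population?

The sort also demands a credential, and whatever lacks it never reaches the assay. CD45.1 supplies the identification, while CD4 acts as the database listing. The analogy predicts missing cells, but their character has to be known from this model: they are the stronger killers, so expect an underestimate.

A large CD4-negative donor population can appear within a week, richer in granzymes and poorer at cytokine co-production. Excluding it lowers counts and exaggerates polyfunctionality too. Define donors by CD45.1 first, then sort both CD4 subsets. Test each at ten effectors per target for 16 hours, against equal numbers of differently labelled MHC-II-positive targets carrying cognate or irrelevant peptide.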